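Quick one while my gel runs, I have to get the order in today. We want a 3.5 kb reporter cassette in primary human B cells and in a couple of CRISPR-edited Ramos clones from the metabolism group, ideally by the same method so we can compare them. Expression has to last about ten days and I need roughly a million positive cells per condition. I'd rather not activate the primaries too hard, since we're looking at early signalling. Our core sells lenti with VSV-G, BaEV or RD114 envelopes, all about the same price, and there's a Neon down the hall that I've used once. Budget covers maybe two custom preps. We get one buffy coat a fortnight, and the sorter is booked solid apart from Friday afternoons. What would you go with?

I'd order BaEV lenti for both cell types. It's the best of the three on resting or lightly stimulated B cells, which have little of the LDL receptor that VSV-G needs, and RD114 is generally less efficient. Plasmid delivery by Neon is hard on primary B cells and unlikely to last ten days. A 3.5 kb cassette fits comfortably.

Before ordering, ask the metabolism group which genes they edited. BaEV and RD114 enter through the amino acid transporter ASCT2 (SLC1A5). BaEV's other listed receptor, ASCT1 (SLC1A4), is a very poor substitute in its human form, so an ASCT2 knockout could cut the effective titre a hundredfold or more, too much to make up with dose. The size of that drop in Ramos is uncertain, so pilot each clone beside the parental line. If ASCT2 is hit, make the second prep VSV-G for all the Ramos lines, including the parental control. Losing ASCT1 alone shouldn't matter. If ASCT2 is intact, save that money for more BaEV after a pilot. Ask for concentrated stock with a functional titre, and check the expected yield, since BaEV preps often run low.

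A buffy coat typically gives 20 to 50 million B cells by negative selection. Start with about 5 million per condition, allowing for perhaps 20 to 30% transduction and some death. At an MOI of 10, that's 50 million transducing units per condition, so pilot on 100,000 cells per well first. Use RetroNectin-coated plates with a spin at about 1,000 g for an hour. For Ramos, try an MOI of 1 to 5, then sort once and bank them.

Keeping resting primaries alive for ten days may be the harder part. Try BAFF at 50 to 100 ng/ml with a little IL-4, adding low-dose CD40L only if needed. These can shift signalling, so compare CD69, CD86 and your readout against fresh and mock-transduced cells. Transduce on Monday or Tuesday for a Friday sort, or skip sorting and gate on positives if your readout is flow.

If the primaries need more stimulation than you can accept, mRNA on the Neon is the fallback, though it only gives a few days of expression and won't suit a promoter-driven reporter.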